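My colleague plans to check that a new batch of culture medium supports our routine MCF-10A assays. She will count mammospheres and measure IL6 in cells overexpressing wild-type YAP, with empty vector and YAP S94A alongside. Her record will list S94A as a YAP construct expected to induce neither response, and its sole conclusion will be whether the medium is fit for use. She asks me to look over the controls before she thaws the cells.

Flat IL6 and sphere readings arise with S94A because these responses need the mutated region of YAP. Trouble begins when someone credits that failure to TEAD. The mutant also associates less with serum response factor, and in MCF-10A cells overexpressing wild-type YAP, depleting TEAD increases both readouts. A claim about TEAD would therefore call for knockdown.

Her record makes no claim about partners. She needs an inactive construct, and S94A is inactive in both assays whichever lost interaction is responsible. She should test the medium with the three lines as planned.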